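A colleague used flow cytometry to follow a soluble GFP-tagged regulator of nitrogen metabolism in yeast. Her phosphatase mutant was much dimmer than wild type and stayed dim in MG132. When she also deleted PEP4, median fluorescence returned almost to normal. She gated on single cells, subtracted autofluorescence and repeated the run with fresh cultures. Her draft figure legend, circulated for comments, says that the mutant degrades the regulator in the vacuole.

The measurements are careful, but the legend names a location that the cytometer cannot see. Removing Pep4 could disturb amino acid pools and TORC1 signaling, sparing a protein that never enters the vacuole. This mechanism remains a hypothesis, but the size of the rescue cannot exclude it.

She should image wild type, both single mutants and the double mutant with CMAC, measuring vacuolar and cytoplasmic GFP separately. A direct substrate should accumulate in the double mutant's vacuoles. The phosphatase mutant that still has Pep4 should show luminal fluorescence and a band near 27 kDa on an anti-GFP blot. Free GFP as a share of free plus full-length signal should rise in that strain and fall without Pep4. She should also run extracts with and without phosphatase treatment, because reduced phosphorylation in the rescued strain would suggest that the degradation signal has changed.

Vacuolar accumulation with Pep4-dependent GFP release would justify her legend. If the recovered signal is cytoplasmic, she should write that loss depends on vacuolar protease function, possibly indirectly, at an undetermined site.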